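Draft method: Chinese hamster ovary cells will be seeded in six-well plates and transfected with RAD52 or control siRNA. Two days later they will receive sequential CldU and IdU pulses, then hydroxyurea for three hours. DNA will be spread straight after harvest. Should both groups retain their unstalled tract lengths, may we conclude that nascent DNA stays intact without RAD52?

Comments: "Intact" is a claim about both strands, whereas staining requires only one. Any test that fails only on total loss will overlook partial loss. Here, a reversed arm stripped of one labelled strand would measure the same as an untouched arm. Impairing RAD52 appears to produce this state in human fibroblasts, so hamster cells might also give a false impression of protection.

A protection claim needs S1 nuclease, which exposes such degradation by digesting the remaining strand. Amend the method as follows:

1. Stall both groups with and without 50 µM mirin.
2. Permeabilise in the wells with buffered 0.5% Triton X-100 for 5–10 minutes, and wash.
3. Give duplicate wells 20 U/mL S1 or buffer for 30 minutes at 37°C, then wash, scrape and spread.
4. Compare digested knockdown with digested control. Treat S1-dependent shortening rescued by mirin as support for degradation, however normal the undigested tracts look.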